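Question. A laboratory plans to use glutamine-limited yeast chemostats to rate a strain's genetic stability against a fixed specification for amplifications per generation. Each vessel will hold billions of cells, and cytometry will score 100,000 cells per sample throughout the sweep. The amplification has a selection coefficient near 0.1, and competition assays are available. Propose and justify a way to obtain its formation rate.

Model answer. Sampling noise is the obvious concern, but 100,000 cells per sample will define the sweep closely.

More important is that the wanted quantity is never observed, and must be inferred through a model whose form is chosen beforehand. If that form is wrong, the adjustable parameters shift until the curve fits anyway. In force microscopy of arteries, for example, a model that assumes a surface coat describes bare sites as thinly coated, unusually stiff cells.

The conventional choice here, Wright–Fisher, leaves out overlapping generations, nutrient-dependent growth and the start-up phase. Which matters most is unknown, but the formation rate absorbs the timing error. At this selection strength it is overestimated three- to fivefold, with a credible region that misses the truth, even when effective population size is matched. An acceptable strain could fail the specification. Competition assays would give no warning, because they test only the selection coefficient, which is recovered correctly.

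I would therefore simulate the chemostat explicitly, including the ancestor, the amplification and other beneficial mutants. Growth would depend on nutrient concentration, with divisions, washouts and mutations drawn in short steps from inoculation. I would train a neural posterior estimator on 10,000–100,000 simulations, fit each vessel separately, and compare that rate with the specification, stating that it remains model-dependent.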